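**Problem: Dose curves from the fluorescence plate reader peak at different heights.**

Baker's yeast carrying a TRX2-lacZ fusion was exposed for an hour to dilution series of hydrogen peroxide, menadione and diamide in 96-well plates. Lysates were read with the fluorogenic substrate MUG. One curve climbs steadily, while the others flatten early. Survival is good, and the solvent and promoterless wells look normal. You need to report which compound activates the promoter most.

Most people first wash the cells, normalize to protein and compare the peaks again. However, oxidants can inactivate β-galactosidase and may impair its translation, so a strong but damaging inducer can give the lowest curve. Washing does not reverse this, and a fluorescent substrate depends on the same enzyme. Survival, solvent and promoterless controls cannot reveal the loss.

**Remedy:** Compare the compounds by mRNA, and validate any dose whose fluorescence you intend to use.

1. Incubate lysate from untreated, LacZ-expressing yeast with each dose or its solvent for an hour. Include oxidant-only blanks. Withhold reducing agents until the assay, because they can quench oxidants. Calculate retention as treated activity divided by solvent activity.
2. Expose yeast carrying a constitutive lacZ fusion to the same series. Measure both activity and lacZ mRNA, since even this promoter may respond. Activity falling relative to mRNA indicates interference.
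3. Accept fluorescence only where neither test shows a loss beyond replicate scatter. Evidence on safe doses is thin. If a compound fails, lower its dose and retest, or compare every compound by quantitative RT-PCR.
4. Take RNA and lysate from the same cultures, with at least three independent replicates. Measure lacZ, native TRX2 and a reference RNA that you confirm stays steady. Include reactions without reverse transcriptase to detect DNA.
5. Calculate ΔCt = Ct(target) − Ct(reference). With amplification efficiency near 100%, mRNA fold = 2^(ΔCt control − ΔCt treated). Enzyme fold is treated divided by control specific activity, after background subtraction.
6. Report both, and follow the mRNA ranking if they conflict.

Do not repair the curves by dividing by retention, because exposure in a lysate differs from exposure inside cells. Nor should you attribute the whole gap to damage, since stable LacZ made before treatment also compresses short-term induction.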